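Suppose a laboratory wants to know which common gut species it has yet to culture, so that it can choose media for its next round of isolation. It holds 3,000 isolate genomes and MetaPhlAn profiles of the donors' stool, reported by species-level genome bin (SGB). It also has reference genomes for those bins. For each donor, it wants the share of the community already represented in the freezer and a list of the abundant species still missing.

The represented share is the sum of A(s) over distinct cultured SGBs s, where A(s) is the reported abundance. We therefore need the row that each isolate contributes to.

A genome g in stool yields reads, those reads match marker genes, and the profiler credits a bin P(g). Whole-genome average nucleotide identity (ANI) instead selects a nearest bin N(g). Nothing forces N(g) to equal P(g), even with one database release. Close relatives share markers, so a whole bin can disagree, making a cultured species look missing.

The sum requires P, which we obtain by reproducing the measurement.

1. Group genomes provisionally by best hit, using working cutoffs of ANI above 94% and aligned fraction above 30%.
2. Since strong similarity cannot guarantee agreement, sample every group randomly. Three to five genomes is an untested starting point. Add every genome that failed.
3. Simulate tenfold coverage of each at the stool read length, and profile separately with the original version, database and settings.
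4. Where P is unanimous, apply it throughout the group. Otherwise, profile all members individually. Failed genomes take their own P, if they have one.

Now sum over the final labels. Abundant rows left over are the culturing targets.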